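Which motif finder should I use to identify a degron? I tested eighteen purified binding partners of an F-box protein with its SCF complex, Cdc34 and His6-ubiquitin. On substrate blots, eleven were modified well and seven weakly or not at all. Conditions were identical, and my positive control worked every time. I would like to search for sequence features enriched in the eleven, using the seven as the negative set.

Verify the negative set before choosing software. His6-tagged ubiquitin can greatly reduce modification of particular substrates while others, including your control, behave normally. Some of your seven could contain a perfectly good degron, and the search would then count the true motif against itself.

Retest all seven and a strong substrate with untagged and His6-ubiquitin in parallel, at equal concentrations and with the same E2. Selective recovery means your labels were biased. Similar improvement everywhere suggests a general tag or stock problem.

Build the final groups from untagged time courses. Measure each unsaturated unmodified band, U, calculate 1 − U(t)/U(0), and sort by initial ligase-dependent rate. Your eleven remain positives provided their modification needed the ligase. Before accepting persistent negatives, check folding, binding, priming modifications and another E2.

Evidence for this bias is slim, so your groups may survive intact. Don't retest only the basic proteins, though, because charge repulsion is an untested explanation. Once the labels hold, run a discriminative search with a tool such as STREME.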